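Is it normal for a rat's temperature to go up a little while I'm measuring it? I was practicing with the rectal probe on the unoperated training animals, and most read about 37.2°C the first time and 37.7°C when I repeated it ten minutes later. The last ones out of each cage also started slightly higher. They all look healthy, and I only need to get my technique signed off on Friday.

Yes, that's normal. Handling and probing cause a small, temporary rise called stress-induced hyperthermia, and half a degree after ten minutes is typical. The last rats out start higher because they've been disturbed while you caught their cage mates. Both readings are within the normal range.

For Friday, have everything ready before opening the cage, hold the rat calmly, and insert the lubricated probe gently to the same depth each time, as your SOP specifies. A tape mark on the probe helps, because shallow placement reads low. Wait for the display to settle, record that first reading, and clean the probe between animals. If you're asked to repeat a measurement, just mention that you expect it to be slightly higher and why.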